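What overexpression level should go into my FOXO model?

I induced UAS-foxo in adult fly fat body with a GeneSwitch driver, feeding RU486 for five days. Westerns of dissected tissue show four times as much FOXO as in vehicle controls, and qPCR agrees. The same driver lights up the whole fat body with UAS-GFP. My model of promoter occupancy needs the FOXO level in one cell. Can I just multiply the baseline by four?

Best answer: Stain for FOXO first. GFP shows where the driver works, but another protein may accumulate in only a minority of those cells. Westerns and qPCR both average over cells, so their agreement cannot settle this.

Stain induced and vehicle tissue at the age, dose and time used for your blots. Find cells by DAPI so that negatives count, and measure unsaturated, background-subtracted intensities. If the whole distribution moves together, use four.

Otherwise, set a threshold from the vehicle controls and score the responding fraction, f, in each fly. With bulk ratio B and the other cells unchanged, responders average R = 1 + (B − 1)/f times baseline, assuming similar cell sizes and baselines. If f were 0.2, your fourfold would mean sixteenfold in responders and no change in the median cell. Weak induction in the apparent negatives would lower R. Calculate occupancy for each population, then average by their fractions.

Evidence on how often this happens is thin, so let your own staining decide.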